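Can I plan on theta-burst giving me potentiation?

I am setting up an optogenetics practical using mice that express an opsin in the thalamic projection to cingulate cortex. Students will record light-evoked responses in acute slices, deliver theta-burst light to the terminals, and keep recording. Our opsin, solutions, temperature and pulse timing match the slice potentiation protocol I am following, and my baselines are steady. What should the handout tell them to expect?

A plasticity protocol's effect depends on the preparation. Slice recipes work in some awake experiments and do essentially nothing in others, with mixed results between labs, so that move needs its own screen.

Your students will induce and record in slices, under the conditions the recipe was written for. Go ahead and tell them to expect potentiation. Have them plot 100 × amplitude / mean baseline amplitude and check the rise against the usual slices given only test pulses. You have no reason to screen alternative protocols first.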